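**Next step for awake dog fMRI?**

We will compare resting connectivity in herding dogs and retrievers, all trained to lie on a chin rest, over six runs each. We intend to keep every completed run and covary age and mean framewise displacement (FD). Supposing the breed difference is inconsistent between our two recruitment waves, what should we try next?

**Best answer**

I'd start with the covariate that reduces a whole recording to its average. Continuous small disturbances and rare large ones can average alike yet affect a measurement differently, so such an adjustment may leave a nuisance uncontrolled.

If one wave's retrievers twitch and the other's sway, your breed effect could shift either way, and you might blame biology. In dogs this is a suspicion. In people, mean FD is known to miss reproducible differences in motion's spikiness, spectrum and persistence.

Extract those features, along with magnitude, from every FD trace. Average within dogs, standardize, and compute principal components. Compare both breeds and waves on the scores, then refit with about five as covariates, a starting number borrowed from humans. Test by permutation whether the features still predict residual connectivity, adding components until they don't, before you rule out motion.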